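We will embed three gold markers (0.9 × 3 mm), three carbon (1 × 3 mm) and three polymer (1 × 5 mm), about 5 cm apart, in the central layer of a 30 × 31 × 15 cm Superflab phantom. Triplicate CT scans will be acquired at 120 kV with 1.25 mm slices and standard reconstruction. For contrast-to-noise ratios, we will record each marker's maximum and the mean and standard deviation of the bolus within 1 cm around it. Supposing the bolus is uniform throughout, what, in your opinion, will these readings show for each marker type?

The detail that matters is that the background is sampled within 1 cm of each marker. Gold attenuates a 120 kV beam so strongly that even a 0.9 mm seed causes beam hardening and photon starvation, which standard reconstruction turns into bright and dark streaks. These are strongest right beside the seed, in the region you intend to treat as plain bolus.

This is large enough to change the result. Random noise in such a phantom should be roughly 10–30 HU, depending on dose, whereas streaks near gold can reach hundreds of HU. Bright and dark streaks may partly cancel in the mean, but both increase the standard deviation. Uniform bolus does not prevent this, and triplicate scans will largely reproduce the same pattern. The effect also falls unequally on the three types, since carbon and polymer disturb the beam far less.

Gold should therefore give the highest maximum, probably clipped at about 3,071 HU unless you use an extended scale, together with by far the largest surrounding standard deviation and a possibly shifted mean. Carbon and polymer should give lower maxima, depending on any radiopaque core or filler, with surroundings much closer to true bolus values. Gold's contrast-to-noise ratio will be depressed by its own artifact and could fall below the others, even though it is the brightest marker. The exact ranking needs the measurement.

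I would keep the 1 cm readings, excluding the marker and its blurred edge, and report them as a measure of local artifact. For the contrast-to-noise ratio, take the background mean and standard deviation from streak-free bolus at a comparable depth, preferably in nearby slices containing no gold, because streaks can reach markers 5 cm away. Use the extended HU scale if available. You can then compare visibility and image degradation separately.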